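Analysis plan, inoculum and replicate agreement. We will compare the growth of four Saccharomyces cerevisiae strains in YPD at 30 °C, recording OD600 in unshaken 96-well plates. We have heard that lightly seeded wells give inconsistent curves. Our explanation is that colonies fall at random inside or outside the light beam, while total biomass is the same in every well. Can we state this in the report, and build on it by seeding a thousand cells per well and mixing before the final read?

We can state the effect as fact, but the explanation only as likely. In static YPD wells, sparse S. cerevisiae inocula grow into separate microcolonies within a day, and replicate OD curves disagree. Denser inocula form a uniform lawn and give highly reproducible curves. The roughly 3% counting error on a thousand founders is therefore no guide to how well our readings will agree.

Colony placement is an unproven cause, and sparse wells may really differ in biomass. Mixing would not remove such a difference, so we will not build the design on it. The report will say that the scatter "probably reflects uneven cell placement", without claiming that a lawn is the only route to reproducibility. The following procedure works whichever explanation is right.

1. Grow each strain to log phase and measure its OD600 in a standard spectrophotometer.
2. Dilute in YPD to a final OD600 of about 0.01. For a culture at 0.5, this means 100 µL of culture plus 4.9 mL of medium.
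3. Dispense 200 µL into at least four wells per strain. Smaller volumes give clumped cells and more variable curves even at this density.
4. Incubate at 30 °C with shaking off, reading every 30 minutes.
5. Inspect the well bottoms after a day, and overlay each strain's replicate curves before comparing strains.

Should a later end-point assay require a thin inoculum, we will read its wells before and immediately after resuspension, and adopt mixing only if it brings the replicates into agreement. For the present comparison, we will drop the thousand-cell design and start all four strains at 0.01 in 200 µL.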